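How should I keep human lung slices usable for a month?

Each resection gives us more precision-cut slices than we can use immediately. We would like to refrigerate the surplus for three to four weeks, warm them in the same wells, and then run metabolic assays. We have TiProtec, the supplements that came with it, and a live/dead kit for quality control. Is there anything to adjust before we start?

Leave out both iron chelators, deferoxamine and LK 614. They protect many cell types against cold, but can cost lung slices much of their metabolism on your schedule. Relative to chelator-free storage, expect little difference at two weeks, about half the activity at three, and about a fifth at four. Your kit reports membrane integrity, so both formulations can look equally healthy.

Use a functional check instead. Rest the slices overnight in culture medium and take a baseline Alamar Blue reading for each donor. Hold 4 mm punches at 4 °C in 500 µL of solution with 1% penicillin/streptomycin, without changing it. Warm them in that liquid for three hours at 37 °C, then assay triplicates for two hours in warm, phenol-red-free DMEM/F-12. Percent retention is 100 × (stored − blank) / (baseline − blank).

This advice rests on limited evidence, so first try both formulations on matched punches for your full storage period. Use tissue within a fortnight where possible, since a month costs about half the activity even without chelators.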